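Dear student,

Seeing a tagged protein survive in yeast built to destroy it on exposure to auxin, a hasty reader would prescribe more auxin receptor. Yet very high receptor levels can worsen depletion. Possibly the excess binds the target and the degradation apparatus separately, so that fewer of them meet.

Someone who gets coarse root powder from a magnetic cryogenic mill at full speed might similarly ask for more grinding. A slower rate can do better, perhaps because the impactor has time to complete its swing.

Both people are extending a rising trend beyond the place where it turns down. Keep them in mind as we look at your plan.

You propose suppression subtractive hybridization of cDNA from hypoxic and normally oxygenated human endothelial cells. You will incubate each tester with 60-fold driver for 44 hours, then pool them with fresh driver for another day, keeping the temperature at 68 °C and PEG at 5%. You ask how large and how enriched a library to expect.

Your first incubation is the setting being extended, as receptor level and speed were for them. You would reasonably predict fewer but better clones. In fact, you may well get no amplifiable library. Exponential amplification needs hybrids with both adapters, made from leftover single strands, and by 44 hours those strands have almost stopped finding partners. Fresh driver contributes no adapters. The limit is around 18 hours, though it varies with the material.

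My examples would suggest simply easing off, and eight hours is indeed your fallback. But this chemistry offers something better, because a long first hybridization succeeds when the second gets an extra push. Keep your 44 hours and pool without denaturing the testers. Then measure the volume, including the fresh driver, and add 1 µl of 55% PEG for every 4 µl. That brings you to 15% for the last 24 hours.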